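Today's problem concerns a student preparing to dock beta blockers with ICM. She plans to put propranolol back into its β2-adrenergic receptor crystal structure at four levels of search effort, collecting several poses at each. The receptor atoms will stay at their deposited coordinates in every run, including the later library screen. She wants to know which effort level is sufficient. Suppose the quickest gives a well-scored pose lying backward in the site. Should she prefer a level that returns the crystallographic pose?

Yes, she should. Some of you will hesitate, because you remember that resemblance to a crystal can be a poor guide to screening. Recall where that happens. When β2-adrenergic or adenosine A2A pockets are reshaped around a ligand and then screened with ICM, some models with the right pose separate binders from nonbinders worse than the original crystal, and some with other poses do better. There, throwing out a pose also throws out the particular pocket built around it.

Now count the pockets in our problem. There is one. Its atoms never move, so the backward pose and the correct pose belong to the very same receptor. Rejecting either loses her no screening model. She is asking whether the search can find an answer already known from experiment, and crystal agreement measures exactly that.

So here is what she does. First, she prepares the receptor and ligand, giving propranolol its protonated amine and the stereochemistry seen in the crystal. Second, she generates a fresh ligand conformation, so that the search doesn't begin at the answer. Third, she docks several times at each effort level, keeping the box and all other settings the same. The repeats matter because the search has a random element.

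Fourth, she compares each run's top-scoring pose with the crystal ligand. She squares the distances between corresponding heavy atoms, averages them and takes the square root. That is the root-mean-square deviation, and about 2 ångströms or less is the customary pass. She calculates it in the receptor's frame, since superimposing the two ligands would hide a misplaced one.

A level that ranks the backward pose first has failed that run, however attractive the score. She adopts the cheapest level that passes consistently and gets on with her docking.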